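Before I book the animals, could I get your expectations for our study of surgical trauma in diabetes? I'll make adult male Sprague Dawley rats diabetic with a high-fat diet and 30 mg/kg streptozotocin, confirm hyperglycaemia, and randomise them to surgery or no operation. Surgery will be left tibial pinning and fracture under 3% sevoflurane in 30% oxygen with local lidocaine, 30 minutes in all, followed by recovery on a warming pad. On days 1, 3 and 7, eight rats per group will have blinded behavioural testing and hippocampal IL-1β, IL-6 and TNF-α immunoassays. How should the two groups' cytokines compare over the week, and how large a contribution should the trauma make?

If this study gave a misleading answer, the first place I would look is the anaesthetic, since only the operated rats receive it. To explain the result, sevoflurane would have to raise hippocampal cytokines substantially a day or more later. That concern is strongest with hours of exposure or with very young or aged brains. Yours are adults receiving a little over one MAC for 30 minutes, with supplemental oxygen and warmed recovery. Diabetes may add some susceptibility, but the gas clears quickly, whereas a pinned fracture releases inflammatory signals for days. I would expect the anaesthetic's share to be small.

The other hidden step is the translation of movement into a behavioural score. Lidocaine wears off within hours, and a rat with a painful leg may explore less, swim slowly or freeze more without any memory deficit. This could matter on days 1 and 3, so provide continuing analgesia, matched across groups, and check locomotion. It would not undo the cytokine comparison, since pain is part of the surgical insult.

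I expect IL-1β, IL-6 and TNF-α to be higher after surgery, most clearly on day 1, still raised on day 3, and approaching the diabetic control level by day 7, possibly with some residual elevation. As a rough estimate, the early rise might be 1.5- to 2-fold, with TNF-α the least consistent. Trauma should account for most of that difference. Strictly, you will be measuring surgery plus anaesthesia, and an exact split would need an anaesthesia-only group, but your design is reasonable for the comparison you want.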